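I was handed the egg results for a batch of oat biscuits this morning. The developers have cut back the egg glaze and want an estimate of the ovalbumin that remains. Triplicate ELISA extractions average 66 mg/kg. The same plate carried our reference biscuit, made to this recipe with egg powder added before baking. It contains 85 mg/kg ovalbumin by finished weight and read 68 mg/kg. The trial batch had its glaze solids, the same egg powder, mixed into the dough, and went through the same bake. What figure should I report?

My first thought is to divide by the recovery of the reference. Before I do, I should ask whether that recovery applies to this sample.

It would not necessarily apply if I were carrying it a long way down in concentration. Egg recovery from baked goods can be around 80% at high levels and only about half that at a few mg/kg, even with the same recipe and tight replicates. For a trace sample, I would need references with egg baked in at levels bracketing the decision point.

Here, though, the sample reads 66 and the reference reads 68. They share a recipe, an egg source and a bake, and they sit at practically the same level. I have already measured recovery where I need it, so a low-level series would add nothing.

Recovery is 68/85 = 0.80, and the content is 66/0.80 = 82.5 mg/kg. I will report about 83 mg/kg ovalbumin, state that it is corrected for recovery, and give an uncertainty that includes both the sample and the reference.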